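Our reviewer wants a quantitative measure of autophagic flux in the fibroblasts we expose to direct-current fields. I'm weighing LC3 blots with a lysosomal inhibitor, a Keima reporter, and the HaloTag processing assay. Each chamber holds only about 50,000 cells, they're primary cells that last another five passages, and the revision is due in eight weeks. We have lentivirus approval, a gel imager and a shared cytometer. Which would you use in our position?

I'd use the HaloTag-LC3B processing assay. Ligand-bound Halo resists lysosomal degradation, so the released fragment gives you cumulative flux as a ratio within one lane. It needs no inhibitor or loading control, and one chamber should supply enough material. Just confirm that your imager can detect TMR fluorescence; otherwise, blot with anti-HaloTag.

Order the construct and ligand now. Allow three weeks to make virus, transduce your earliest passage and select a pool, then one for a pilot and three for replicates. That should take two or three passages, and I'd freeze spare cells after selection.

Pulse with 100 nM TMR ligand for 20 minutes, wash, and start the field or sham exposure. Lyse directly in 30 to 40 µL of SDS sample buffer, run the gel and image it unstained. Divide free Halo, at about 33 kDa, by free plus full-length signal. Include a time-zero sample, starvation as a positive control, and 100 nM bafilomycin in both sham and field chambers to show that processing is lysosomal. Pilot two to six hours, matching temperature and pH between chambers.

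Keima is better if you need single-cell data, but it requires suitable violet and yellow-green detection and prompt analysis of live cells, with losses at harvesting. LC3 blots with bafilomycin double your chambers and are noisier, but I'd pilot them while making virus and switch if the reporter isn't working by week four. Pilot them with the field on as well as off, harvesting as exposure ends, because pulsed stimulation may weaken a bafilomycin block and direct current might too. If the drug raises LC3-II much less in the field, check viability and lysosomal pH before calling that reduced flux.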